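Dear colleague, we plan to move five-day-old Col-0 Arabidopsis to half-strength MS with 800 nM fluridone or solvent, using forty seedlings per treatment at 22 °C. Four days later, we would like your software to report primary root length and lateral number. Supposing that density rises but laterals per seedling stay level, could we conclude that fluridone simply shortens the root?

Thanks for asking ahead. Your count would add together two stretches of root with different histories, one formed before the move and one after. A sum can hold still while its terms move in opposite directions. In crawling nematodes, for instance, undulation can strengthen as turning weakens, so total bending barely registers a real change of movement.

Your two stretches trade off too, although for their own reasons. A level count would tempt you to declare branching unaffected when it had changed in both.

You therefore couldn't draw that conclusion. Under these conditions, lateral number really rises on the older root, apparently because auxin rises temporarily, and drops sharply on the younger. Restricting the count to new growth would also lose the increase. Please mark the tips when you transfer, and send us daily scans. At three to four days we'll compare counts and lengths on each side of the mark with the matching control zone. Extra laterals above it cannot come from dividing by a shorter length.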